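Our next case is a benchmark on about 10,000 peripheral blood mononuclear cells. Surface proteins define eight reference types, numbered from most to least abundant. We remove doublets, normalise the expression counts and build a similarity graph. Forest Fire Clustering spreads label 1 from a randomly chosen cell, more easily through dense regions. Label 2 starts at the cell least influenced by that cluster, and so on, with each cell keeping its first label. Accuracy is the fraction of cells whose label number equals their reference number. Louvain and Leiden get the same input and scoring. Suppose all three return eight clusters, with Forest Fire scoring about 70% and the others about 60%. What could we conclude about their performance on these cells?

Let's put the numbering systems side by side. The reference numbers follow abundance. Forest Fire numbers follow discovery order. Louvain and Leiden numbers are arbitrary or, in many implementations, sorted by cluster size. Our score demands equal numbers, so a perfectly recovered population earns nothing if it gets the wrong one.

How large is that effect? As a rough illustration, we can give our types 3,000, 2,200, 1,800, 1,200, 800, 600, 300 and 100 cells. The gap between methods is ten points, or 1,000 cells. If we cluster perfectly but swap labels 2 and 3, we lose 4,000 cells and score 60%. With size sorting, misplacing just over 200 cells between those two types could trigger that swap. Numbering alone can therefore move the score several times further than the gap we want to interpret.

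Now we follow the fire. Its first seed lands in the commonest type only about 30% of the time in our example. Its second goes to the least influenced cell, which favours a distant population regardless of abundance. Scoring 70% means that several large clusters did get matching numbers, but another start could recover identical groups and score near zero. A random seed with irreversible labels could also change the actual boundaries, but among well separated types we would expect that to move perhaps hundreds of cells, whereas renumbering moves thousands. Averaging more runs would still mix clustering quality with numbering conventions.

We therefore cannot rank the methods from these scores, and Louvain or Leiden could well have the better partition. We should build each method's eight-by-eight table of clusters against reference types, find the best one-to-one matching with the Hungarian algorithm, and recalculate accuracy. We should also report the adjusted Rand index, which ignores label names. Both can be calculated from the existing outputs.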